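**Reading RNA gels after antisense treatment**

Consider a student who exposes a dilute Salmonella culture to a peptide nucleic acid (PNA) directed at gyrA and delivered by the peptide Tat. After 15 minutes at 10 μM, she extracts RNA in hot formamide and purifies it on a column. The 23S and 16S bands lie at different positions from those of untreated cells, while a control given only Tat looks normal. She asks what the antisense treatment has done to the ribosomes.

It may have done nothing to them. Intact Tat-PNA treatment combined with hot formamide extraction can produce a large apparent size change that survives column purification. Free Tat is not known to do this, nor are KFF or RXR conjugates at 5 μM. An extraction must therefore be validated with each complete conjugate.

The student should treat fresh cultures with targeting and scrambled Tat-PNA and divide each in two. One portion goes through hot formamide. The other is stabilized with RNAprotect Bacteria, pelleted, and held for 5 minutes at room temperature in TE (pH 8.0) containing 0.5 mg/mL lysozyme. It then receives 3.5 volumes of RLT and enough ethanol to reach 60%. Purifying both on miRNeasy columns isolates the effect of lysis.

She then runs equal amounts beside untreated RNA on a denaturing gel. If both conjugates shift the bands only with formamide, the extraction is responsible, and she should continue with lysozyme. The mechanism is untested and the evidence comes from a single strain, so other systems need the same check.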